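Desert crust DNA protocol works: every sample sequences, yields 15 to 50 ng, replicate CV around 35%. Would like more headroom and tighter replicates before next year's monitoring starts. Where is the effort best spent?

I'd put the effort into sampling and homogenising. Crust biomass is patchy and concentrated in the top few millimetres, so a small scoop with a little extra sand underneath can easily account for a 35% CV. Cut to a fixed depth, commonly 5 or 10 mm, pool five to ten small cores per plot, then grind and mix the dry composite before weighing out portions. Keep moisture consistent, since wetting wakes the community quickly.

Before committing, take three samples and extract five portions of each as you do now, and five after grinding. If the CV drops to around 15 to 20%, you've found the cause. If it doesn't, standardise bead beating and supernatant transfer, and measure one extract repeatedly to check the assay's own scatter. Variation between field replicates is real, and calls for more cores or plots.

For headroom, re-extract a few spent pellets. If the second pass adds a third or more, build in a second beating round, as sheathed cyanobacteria are hard to break. If it adds little, pool two lysates onto one column. Letting the elution buffer sit for five minutes is also worth doing.

Since everything already sequences, I'd stop there and fix the protocol before monitoring begins. Freeze aliquots of one large, well-mixed crust sample and run one in every batch, so you can tell method drift from real change.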